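How can a healthy listener's brain seem to ignore a sound? A pulsing tone contains a central frequency and two weaker flanking ones. In some people, scalp electrodes detect a response only at a flank, possibly because neural signals cancel at the centre. Test the centre alone and those people are missed. The commonest form of a positive has become its definition.

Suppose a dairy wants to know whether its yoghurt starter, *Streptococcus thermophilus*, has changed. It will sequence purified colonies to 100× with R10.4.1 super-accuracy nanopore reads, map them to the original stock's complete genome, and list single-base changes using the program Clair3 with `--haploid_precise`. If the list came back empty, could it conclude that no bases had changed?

That list holds only candidates that appeared in one approved form, and any such list can be empty while real cases exist. The option keeps changes labelled homozygous and discards those labelled heterozygous, meaning that two versions seem present. In *E. coli*'s relatives, some well-supported changes get the wrong label and vanish, like the overlooked listeners. The reason is unknown, and in this starter it is only a suspicion, but a changed culture might be declared unchanged.

The remedy differs from the hearing test's, because accepting the whole excluded class brings in more errors than it removes. The dairy should run a second caller, such as BCFtools, and recount bases in every colony at sites from either program, requiring a clear majority on both strands. Rerunning Clair3 without the option should show whether any extra sites were mislabelled. It should also validate mapping against Illumina reads for this species, and check close decisions with polished genome assemblies.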